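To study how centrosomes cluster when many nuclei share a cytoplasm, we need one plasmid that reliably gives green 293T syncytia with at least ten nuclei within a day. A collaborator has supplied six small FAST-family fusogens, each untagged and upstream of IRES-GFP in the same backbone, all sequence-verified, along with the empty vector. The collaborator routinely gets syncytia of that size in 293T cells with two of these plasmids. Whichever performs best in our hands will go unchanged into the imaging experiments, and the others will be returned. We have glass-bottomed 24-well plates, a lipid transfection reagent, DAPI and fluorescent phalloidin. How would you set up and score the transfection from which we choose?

You are choosing a plasmid that will be used exactly as supplied, and two of the six already make large enough syncytia in your collaborator's 293T cells. That makes a simple side-by-side transfection likely to work, provided the score reflects what you need for imaging.

The untagged fusogens may be expressed at different levels, which would matter if you were ranking their intrinsic activity. Here, good expression is part of what you are selecting, so there is no need for blots or normalisation. GFP brightness would also be a poor score, because it is diluted as transfected cells fuse with untransfected neighbours. It only needs to be visible.

Crowded 293T cells can pass for syncytia, but phalloidin should reveal the boundaries within a clump, and the empty vector will show how often you are fooled. Ordinary division failures are very unlikely to put ten nuclei into one cell within a day, so a two-colour mixing assay would add little.

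The more relevant risk is that a strong fusogen makes enormous sheets that die or lift off the glass. Scoring the total fused area could favour something you cannot image, whereas counting intact, attached syncytia at the intended time takes care of that.

I would seed on polylysine-coated glass to reach about 70 to 80 percent confluence, then transfect all six plasmids and the empty vector in triplicate, using 21 wells with identical amounts of DNA and lipid. Fix gently with formaldehyde at 24 hours and stain with DAPI and a red or far-red phalloidin. In five preset fields per well, count attached green syncytia with at least ten unfragmented nuclei inside one continuous outline, and choose the plasmid with the highest consistent count across wells. As precautions, code the wells before scoring and repeat the winner once on another day before returning the rest. I am confident that this will give you a usable plasmid, and if two are close, either should serve.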